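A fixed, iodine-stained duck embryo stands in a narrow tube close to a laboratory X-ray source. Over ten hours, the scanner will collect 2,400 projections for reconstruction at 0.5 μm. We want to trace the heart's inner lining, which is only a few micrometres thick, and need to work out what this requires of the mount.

Reconstruction assumes that every projection shows the same object. Write the displacement of tissue at position x and time t as u(x,t) = r(x,t) + d(x,t), where r is rigid motion and d is deformation. Realignment removes r. Once d approaches the lining's thickness, its signal smears and fades, so d must be prevented physically.

Radiant heating is one cause of d. In a simple steady state, the temperature rise is ΔT = P/G, with P the absorbed power and G the thermal conductance to the surroundings. Waiting merely lets the specimen reach that temperature. Lowering P calls for a heat reflector that transmits X-rays, such as reflective Mylar.

Hence, embed in just-melted cocoa butter in a 4 mm straw, let it set, and apply a few layers of film. Verify clearance, equilibrate, and add layers or distance if repeated same-angle views disagree. This argument does not establish the gain, and evidence is thin, so image a spare shielded and then unshielded.

Finally, absorption contrast reflects attenuation, which probably differs little between fat crystals. The butter looks smooth even at 0.5 μm, so start with thresholding.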